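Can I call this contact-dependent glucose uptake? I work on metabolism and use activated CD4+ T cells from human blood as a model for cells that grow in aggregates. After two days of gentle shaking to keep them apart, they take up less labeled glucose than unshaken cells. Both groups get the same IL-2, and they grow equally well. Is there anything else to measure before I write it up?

Measure their activation first, because glucose uptake rises with it. Shaking can leave previously activated CD4+ cells with less surface CD25 and ICAM-1, even when IL-2 is supplied and growth looks normal. Expect that, but verify it yourself, as results aren't consistent across labs.

Repeat in matching plates, staining both markers when you split and when you assay. Using all live singlets, work out log2(shaken intensity / unshaken intensity) per donor. If it's negative, your result mixes agitation, contact and activation. Try blocking LFA-1 in unshaken wells before crediting contact.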